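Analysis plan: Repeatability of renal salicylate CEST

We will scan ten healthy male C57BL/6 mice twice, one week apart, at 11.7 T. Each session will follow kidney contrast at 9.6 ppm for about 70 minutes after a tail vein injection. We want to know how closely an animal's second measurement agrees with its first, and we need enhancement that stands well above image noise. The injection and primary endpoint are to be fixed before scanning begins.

Both sessions will use 100 µL of 300 mM aspirin DL-lysine. Although silent until deacetylated, it yields roughly triple the renal contrast of equimolar sodium salicylate, the obvious candidate, and peaks no later. Tolerability at this high dose, about 240 mg/kg of aspirin, is unconfirmed, so animals will be monitored for toxicity.

We will calculate [S(−9.6 ppm) − S(+9.6 ppm)]/S0, where S0 is the unsaturated signal, and subtract the pre-injection value. We will average this over minutes 30–40 and report its within-mouse standard deviation as the primary endpoint.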